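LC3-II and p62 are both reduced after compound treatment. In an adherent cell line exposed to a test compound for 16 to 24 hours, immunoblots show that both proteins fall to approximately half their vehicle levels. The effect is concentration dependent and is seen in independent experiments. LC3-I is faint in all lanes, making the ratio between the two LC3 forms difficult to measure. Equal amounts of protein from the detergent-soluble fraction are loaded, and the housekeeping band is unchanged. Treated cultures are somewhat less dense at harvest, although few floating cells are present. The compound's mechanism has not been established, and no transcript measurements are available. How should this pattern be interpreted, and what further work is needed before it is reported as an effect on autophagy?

The pattern is compatible with increased autophagic degradation, but does not yet demonstrate it. LC3-II is itself consumed by autophagy, so it can fall as flux rises if clearance accelerates more than formation, particularly when basal autophagy is high. The main alternatives are reduced synthesis, which the lower cell density makes plausible, and movement of both proteins into the discarded insoluble fraction. A stable housekeeping protein excludes neither.

The most informative experiment is vehicle and compound, each with and without 100 nM bafilomycin A1 for the final 2 to 4 hours, harvested at about 6 and 20 hours. Include 250 nM Torin 1 as a positive control, judged by flux, since it too may lower LC3-II. Lyse whole cells in 2% SDS and sonicate, and normalise LC3-II to total protein, ignoring the ratio to LC3-I.

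Greater bafilomycin-dependent LC3-II accumulation with compound supports increased flux. Reduced accumulation at both times suggests less synthesis or autophagosome formation. If the original decrease disappears in SDS lysates, the proteins were redistributed, which blotting the pellet will confirm. A short block may not fully restore either protein once depleted, so also test whether blocking from the start prevents the fall, using the shortest effective exposure to limit toxicity.

Measure SQSTM1 and MAP1LC3B transcripts, and check translation by puromycin incorporation if flux is not increased. Cell counts and cleaved PARP will show whether the active concentrations are toxic.

Before claiming induction, obtain three independent flux experiments and show that the p62 loss requires ATG5 or ATG7, ideally with support from an mCherry-GFP-LC3 reporter. Until then, report only that the compound reduces detergent-soluble LC3-II and p62.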